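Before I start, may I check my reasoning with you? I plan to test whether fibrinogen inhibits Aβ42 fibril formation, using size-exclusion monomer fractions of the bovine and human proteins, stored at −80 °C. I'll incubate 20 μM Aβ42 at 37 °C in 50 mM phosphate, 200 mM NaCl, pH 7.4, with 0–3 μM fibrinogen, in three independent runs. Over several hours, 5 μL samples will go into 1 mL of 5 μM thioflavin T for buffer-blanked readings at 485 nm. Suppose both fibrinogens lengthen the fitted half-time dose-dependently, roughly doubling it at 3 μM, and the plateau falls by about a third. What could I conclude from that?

Thioflavin T works most simply with a pure amyloid peptide, where fibrils are the only thing lighting up the dye and their binding sites are freely accessible. I need to ask whether adding fibrinogen upsets either condition.

My first thought is that fibrinogen aggregates might bind the dye. But these are size-exclusion monomer fractions kept at −80 °C, and several hours at 37 °C and neutral pH is mild treatment. Any aggregates formed on thawing would add a roughly constant offset, which would not shift a half-time fitted with a free baseline. To mimic a doubling, fibrinogen would have to develop a large, late signal of its own, which fits poorly with a lower plateau. A fibrinogen-only time course would confirm this, since the buffer blank does not cover it.

Next I wonder whether fibrinogen suppresses the signal. After the roughly 200-fold dilution, there is at most 15 nM fibrinogen against 5 μM dye, so dye depletion and optical interference are negligible. Fibrinogen that stays bound to fibrils could still cover dye sites or alter fibril packing, plausibly enough to account for some of a one-third drop. However, scaling a curve down leaves its half-time unchanged, so this would not explain the delay.

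I would conclude that both human and bovine fibrinogen slow Aβ42 fibril formation dose-dependently and substoichiometrically under these conditions, roughly doubling the half-time at about one fibrinogen per seven peptides. Provided the curves have truly levelled off, the lower plateau is consistent with less fibril forming, though I'd measure pelleted or remaining soluble Aβ before calling it a third less fibril mass. The data would support inhibition without identifying which Aβ species fibrinogen binds or which assembly step it slows.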